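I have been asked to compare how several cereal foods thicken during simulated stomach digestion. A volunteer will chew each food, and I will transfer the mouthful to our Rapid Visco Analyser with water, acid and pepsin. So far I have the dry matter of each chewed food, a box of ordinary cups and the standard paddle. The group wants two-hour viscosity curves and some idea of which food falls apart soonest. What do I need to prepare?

Before anything else, I must give the cup something stationary for the bolus to break against. I will fix three plastic baffles, each 1 × 1 × 50 mm, upright on the wall, 120° apart. With the standard paddle, that takes the clearance from 1.9 mm to about 1 mm.

My reasoning is that a chewed mouthful is a sticky lump in thin liquid. Against a smooth wall it can simply travel with the paddle, so breakdown would lag and my readings would poorly represent the digest. I cannot say whether they would be high or low. Trimming the paddle would probably make matters worse.

I need to confirm free rotation and that the strips hold in warm acid. Then I will pilot at 120 rpm and 37 °C, logging every second, and look for a riding lump, since these settings are not proven optima.

I should expect brief spikes, probably from fragments catching, and leave them unsmoothed. When they cease will suggest which food disintegrates sooner, while the final baseline gives me a comparative viscosity.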